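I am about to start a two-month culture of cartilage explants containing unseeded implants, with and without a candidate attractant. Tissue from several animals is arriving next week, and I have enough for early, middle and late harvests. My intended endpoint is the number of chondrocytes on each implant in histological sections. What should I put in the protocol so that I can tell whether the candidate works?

Make your endpoint a pair of measurements: implant cells and surface erosion in the same section. Long culture wears away the articular surface, which seems to set chondrocytes free. Should your candidate slow that wear, counts alone could make you discard it.

On arrival, fix some explants from every animal to document preparation damage. At each harvest, section vertically through the articular surface and mask the labels. Count implant cells, then grade the whole surface from 0 to 3, meaning smooth, stripped of the thin lamina splendens, moderately eroded and entirely lost, respectively.

Reduce each explant to one value per measure and graph both over time by group. Compare counts without adjustment, since treatment may alter erosion, and again within similar grades at each harvest, provided the grades overlap. Extra cells without extra erosion support recruitment or proliferation. Sparse cells with preserved surfaces suggest protection without ruling out attraction.

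Not every lab sees this association, and matching grades is only a suggested check, so use your graphs to verify it across your animals.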